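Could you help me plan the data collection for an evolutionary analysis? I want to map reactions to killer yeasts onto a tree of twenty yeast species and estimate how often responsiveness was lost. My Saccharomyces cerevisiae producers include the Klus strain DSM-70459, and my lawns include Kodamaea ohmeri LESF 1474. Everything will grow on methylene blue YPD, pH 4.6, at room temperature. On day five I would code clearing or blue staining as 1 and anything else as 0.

Change the coding before fitting the tree, because a false zero can become a false evolutionary loss. DSM-70459 on LESF 1474 would score zero, yet that lawn develops a late white halo enriched in elongated cells, without clearing, staining or detectable killing. The halo requires the satellite RNA encoding Klus. How far this extends across your other species is an open question, so keep all the plates.

Score inhibition and staining on day five, then score rings as a second character, ending once that known pair shows a distinct halo.

For each ring, compare the elongated fraction with distant lawn across replicate plates. Test survival by plating 100 µL of each sample at 1,000 cells/mL on YPD and counting after three days. Also spot a cured producer beside its parent. Growth on YPD with 5.0 µM cycloheximide cures the Klus strain; confirm loss of satellite RNA and killing. Call a ring satellite-dependent only if curing removes it.

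Define blanks as "no killing or halo by day N; cell shape not assessed," and map the two characters separately.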